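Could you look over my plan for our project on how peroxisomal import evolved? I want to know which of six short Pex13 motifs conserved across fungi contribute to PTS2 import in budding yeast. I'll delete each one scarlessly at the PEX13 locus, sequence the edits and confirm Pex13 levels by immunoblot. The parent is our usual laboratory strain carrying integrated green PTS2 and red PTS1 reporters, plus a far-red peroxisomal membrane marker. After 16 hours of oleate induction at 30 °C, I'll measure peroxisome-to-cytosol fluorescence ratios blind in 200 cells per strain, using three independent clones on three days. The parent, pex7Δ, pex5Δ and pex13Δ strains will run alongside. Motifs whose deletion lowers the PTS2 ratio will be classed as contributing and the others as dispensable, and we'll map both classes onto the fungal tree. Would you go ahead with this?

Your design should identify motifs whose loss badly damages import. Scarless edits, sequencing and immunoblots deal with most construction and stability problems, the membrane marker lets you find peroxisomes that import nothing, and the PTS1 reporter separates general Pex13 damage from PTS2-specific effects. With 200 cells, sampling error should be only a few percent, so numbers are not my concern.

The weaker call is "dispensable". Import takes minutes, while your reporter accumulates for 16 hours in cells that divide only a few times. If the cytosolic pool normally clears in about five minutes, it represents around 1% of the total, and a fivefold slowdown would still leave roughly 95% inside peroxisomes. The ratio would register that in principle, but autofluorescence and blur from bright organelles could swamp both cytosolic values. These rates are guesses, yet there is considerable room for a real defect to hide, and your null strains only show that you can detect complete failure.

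What else could be in surplus, and can you take that surplus away? Pex7 is a reusable carrier, so a deletion that slows its entry or return might be covered by spare and newly made copies. That makes it worth testing, but the size of the reserve can't be worked out. There is experimental evidence in this yeast, though it is limited, that import stays normal with roughly tenfold less Pex7, and that a Pex13 deletion can look harmless until the carrier is that scarce.

I would build the six strains, then retest every normal-looking one beside the parent with Pex7 turned down by a tetracycline-responsive riboswitch. Aim for a tenfold reduction, confirm matching levels by immunoblot, and ease the repression if the parent stops importing. If a PTS2 gap opens while PTS1 stays normal, map that motif as required when Pex7 is limiting. Map the rest as having no detected defect at either level, and drop the label "dispensable".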